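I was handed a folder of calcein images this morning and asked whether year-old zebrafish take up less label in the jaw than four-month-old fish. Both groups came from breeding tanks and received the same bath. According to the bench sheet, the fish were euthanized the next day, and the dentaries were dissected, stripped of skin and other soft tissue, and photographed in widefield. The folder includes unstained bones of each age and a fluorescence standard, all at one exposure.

My priority is to outline the same anatomical region on every dentary. The older bones will probably be larger, so I will place the boundaries by landmarks and use mean intensity.

Is anything besides bone likely to be glowing inside those boundaries? With intact adults I would worry about breeding tubercles. Their dead caps pick up calcein, and shedding removes that signal for a week or two, which can pass for a change in mineralization. But tubercles are epidermal, and these specimens were skinned before anyone photographed them. That source is gone. I have no reason to request confocal stacks or cut tubercle zones out of my outlines.

I will go ahead with the usual measurement. After hiding the age labels and checking for saturation, I will subtract local background from each bone mean and divide by the standard's mean. Then I will subtract the corresponding value for unstained bones of that age to allow for autofluorescence. Left and right sides get averaged into one value per fish, and I will report the age difference with a confidence interval.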